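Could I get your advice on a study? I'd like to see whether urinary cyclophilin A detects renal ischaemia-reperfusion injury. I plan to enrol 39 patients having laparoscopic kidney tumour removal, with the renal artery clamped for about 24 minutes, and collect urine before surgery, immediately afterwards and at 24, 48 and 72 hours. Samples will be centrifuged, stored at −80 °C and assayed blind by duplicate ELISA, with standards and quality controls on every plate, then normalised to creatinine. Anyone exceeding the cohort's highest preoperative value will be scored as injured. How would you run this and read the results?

I'll start by asking how cyclophilin A could get into this urine. It is an abundant cytosolic protein in nearly all cells, including red cells and leukocytes. Ischaemic tubules could release it, but these patients also have kidney tissue cut, cauterised and sutured, along with pneumoperitoneum and a bladder catheter. All of that separates the postoperative samples from baseline, just as clamping does.

Would those sources be large enough to matter? They only need to exceed the highest value in undisturbed urine. Roughly, cells contain tens to hundreds of micrograms per gram or more, while I'd expect baseline urine in the nanograms to tens of nanograms per millilitre. A fraction of a gram of damaged tissue, or modest bleeding with haemolysis, could therefore overwhelm the baseline in 100 mL. Centrifugation removes intact cells but leaves released protein, and creatinine correction cannot identify its source. Timing won't separate them reliably either, because cutting and reperfusion occur minutes apart.

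I also wonder about the cut-off itself. An unchanged sample has about a 1 in 40 chance of exceeding the highest of 39 baselines, so four samples could flag up to roughly 10% of patients. That is probably small beside the surgical effect.

I would expect an early rise, with many patients crossing the threshold and then declining, even if clamping contributed little. As designed, I'd read that as perioperative cyclophilin A release and would not score those patients as having ischaemia-reperfusion injury. I'd add an off-clamp partial nephrectomy group with similar tumour size and complexity, sampled identically, spin the urine promptly and measure free haemoglobin. I'd then compare continuous changes between groups, allowing for resected volume and bleeding. An excess in clamped patients that grows with clamp time would support the marker, whereas similar rises would point to the operation itself.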